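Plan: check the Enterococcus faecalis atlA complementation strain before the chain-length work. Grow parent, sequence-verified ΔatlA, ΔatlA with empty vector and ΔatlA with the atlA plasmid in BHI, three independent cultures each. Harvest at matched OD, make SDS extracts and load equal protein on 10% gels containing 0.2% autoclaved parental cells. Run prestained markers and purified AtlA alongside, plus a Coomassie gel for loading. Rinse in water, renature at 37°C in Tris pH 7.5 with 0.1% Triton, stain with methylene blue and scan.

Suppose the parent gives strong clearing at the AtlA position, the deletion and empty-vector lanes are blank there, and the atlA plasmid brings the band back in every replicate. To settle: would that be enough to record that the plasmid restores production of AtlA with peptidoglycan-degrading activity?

The proposed record makes two claims, namely that the restored band is AtlA and that it reflects peptidoglycan degradation. On identity, E. faecalis makes other hydrolases that could clear a gel, but a band that disappears on deletion, stays absent with empty vector, returns with atlA and migrates alongside purified AtlA is very hard to attribute to them. Proteolytic processing may produce additional smaller bands without weakening that assignment.

The main question about activity is that methylene blue zymograms can show pale bands where an abundant, basic or wall-binding protein excludes dye without cutting anything. AtlA has LysM binding repeats, so this deserves consideration, and it would be a serious objection if the gel were being used to assign activity to an uncharacterised protein. Here, however, AtlA is an established glucosaminidase, and its own gene is being returned to its native host. The samples are also crude extracts, in which AtlA should be a small fraction of the protein, whereas dye exclusion is chiefly a concern with heavy bands. A misleading result would require the construct to have acquired an inactivating defect and also to yield enough full-length protein to mimic clearing. That combination is unlikely, and gross overproduction should be evident on the Coomassie gel.

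Failed refolding or unsuitable substrate would produce blank lanes, but the parent and purified enzyme control for both. Underloading of the deletion lanes is covered by the loading gel. SDS extraction and renaturation cannot show that the enzyme reaches the septum or acts at normal levels in living cells, but the statement claims neither, and the chain-length work will address cell separation.

The stated pattern would therefore be enough to record that the plasmid restores production of AtlA with peptidoglycan-degrading activity, as detected by this zymogram. The risk of a misidentified or non-enzymatic band is low, and confidence in that limited conclusion is high. Go ahead with the check as planned, and then proceed to the chain-length measurements.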